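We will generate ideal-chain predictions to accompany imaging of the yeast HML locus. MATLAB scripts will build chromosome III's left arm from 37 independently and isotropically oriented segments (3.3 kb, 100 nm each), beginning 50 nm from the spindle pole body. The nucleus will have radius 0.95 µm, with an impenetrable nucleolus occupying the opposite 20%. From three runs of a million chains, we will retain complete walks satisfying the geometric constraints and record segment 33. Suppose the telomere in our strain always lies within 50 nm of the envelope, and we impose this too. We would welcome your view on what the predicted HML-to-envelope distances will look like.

Segment 33 lies four segments from the telomere, so that short stretch largely sets your answer. Its root-mean-square span is 200 nm, or about 115 nm along one axis, and its full extension is 400 nm. HML therefore cannot lie more than 450 nm from the envelope in any retained chain.

One concern is whether discarding walks makes the survivors differ from a true confined ideal chain. That would happen if you redrew only the offending steps, since chains near a boundary would receive the wrong weights, and the error would not cancel between tethered and free models. But you generate isotropic, independent segments and retain whole walks, which samples the constrained equilibrium distribution correctly. The telomere condition is simply another filter, equivalent to attachment with equal affinity anywhere on the accessible envelope. Rejection will be heavy, but I would roughly expect thousands of survivors per million, enough for a distance histogram.

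The comparison with imaging has an error that does not cancel, because only the measured distances include uncertainty in locating the spot and envelope. Errors of several tens of nanometres would broaden the distribution and fill in its near-wall edge, but would have to approach the typical depth itself to obscure the peak. Apply your measurement error and any projection to the simulated positions before overlaying them. This does not alter the underlying prediction.

Expect a single broad peak, with typical HML-to-envelope distances of roughly 150–200 nm, most values between about 50 and 300 nm, and a thin tail ending by 450 nm. Relatively few will lie right against the envelope, because a chain has more available configurations when it moves away from the wall. HML will be clearly more peripheral than in the same model without the telomere constraint, while usually lying well inside the telomere's 50 nm shell, towards the nuclear interior. Your procedure should recover that distribution as planned.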